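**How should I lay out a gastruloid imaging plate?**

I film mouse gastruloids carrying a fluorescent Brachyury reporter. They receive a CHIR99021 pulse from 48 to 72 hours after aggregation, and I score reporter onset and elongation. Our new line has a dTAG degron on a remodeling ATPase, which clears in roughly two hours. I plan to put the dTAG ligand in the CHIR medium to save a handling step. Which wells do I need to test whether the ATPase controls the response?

**Best answer**

A fate reporter shows the outcome of events that began hours before it lit up. Your movies could therefore look normal because the ATPase was still present when CHIR arrived, or because the chromatin it maintained had yet to change. Two-hour clearance excludes neither possibility.

Keep the extra handling step and set up these groups:

1. For the main comparison, add ligand or vehicle at 24 hours and maintain it throughout. At 48 hours, use spare aggregates to confirm depletion and check size and OCT4 staining, so you can recognize an altered starting state.
2. To find the latest effective start, begin ligand at 48, 72 or 96 hours and leave it on.
3. To find the earliest effective stop, begin at 24 hours and remove it at 48, 72 or 96 hours. Blot for recovery, because dTAG washout can be slow.

If only the early start changes the movies, your original layout would have missed the effect. The 48-hour washout tests whether prior exposure alone suffices, provided the protein returns promptly. The one-day lead is borrowed from human neural induction, so try other leads in your aggregates.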